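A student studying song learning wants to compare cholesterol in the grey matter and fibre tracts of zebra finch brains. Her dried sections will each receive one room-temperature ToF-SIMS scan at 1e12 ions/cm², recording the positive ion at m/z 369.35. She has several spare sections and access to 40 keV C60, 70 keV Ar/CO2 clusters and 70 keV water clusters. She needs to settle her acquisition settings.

**Question 1. What is the usual way to pick a beam, and what is wrong with it?**

Many people pick Ar/CO2 because it fragments cholesterol less than C60. At a fixed dose, however, signal also depends on the amount ejected and ionised per impact. In dried brain, 40 keV C60 gives more m/z 369 than 70 keV Ar/CO2, which can leave grey matter almost empty. Greater sputtering is a possible but unproven explanation.

**Question 2. Which beam should she try first, and how should she set it?**

She should begin with water clusters, which enhance ionisation and reveal cholesterol in both grey and white matter. They also seem less prone to matrix effects, which matters when comparing regions. C60 can be the brightest option, but in some labs it nearly misses grey matter, for reasons that remain untested.

Cluster size is n = beam energy / (target energy per mass × mean constituent mass). For positive ions with water, she should aim for 0.20 eV/u, giving 70,000 / (0.20 × 18), or roughly 20,000 molecules. If she later wants the negative ion at m/z 385.35, she should keep water and aim for 0.35 eV/u, or roughly 11,000 molecules.

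**Question 3. How can she confirm that the choice suits finch tissue?**

The ranking has little replication and may shift with the sample, so she should run each beam on fresh areas of her spare sections at the same dose. For each beam, she should average about five grey-matter areas and, separately, five tract areas, then compare yield = counts / (dose × area). A pure film will not do, because water's lead there may not carry into tissue.

Cholesterol should be visible everywhere. If C60 or Ar/CO2 leaves grey matter dark, she should suspect poor sensitivity or suppression and recheck with water. Before interpreting contrast, she should compare her tract-to-grey ratio with independently measured concentrations.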